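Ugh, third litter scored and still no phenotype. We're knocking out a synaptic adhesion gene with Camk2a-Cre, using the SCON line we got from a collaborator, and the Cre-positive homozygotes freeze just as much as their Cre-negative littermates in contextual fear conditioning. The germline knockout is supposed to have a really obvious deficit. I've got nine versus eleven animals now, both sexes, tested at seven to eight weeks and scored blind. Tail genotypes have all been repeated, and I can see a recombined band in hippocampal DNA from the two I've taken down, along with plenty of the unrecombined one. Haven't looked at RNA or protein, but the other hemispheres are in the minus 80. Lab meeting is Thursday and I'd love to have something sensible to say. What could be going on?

My first suspicion is that the protein hasn't gone yet. Common Camk2a-Cre lines start around the third postnatal week, and synaptic proteins can linger, so seven to eight weeks may be early. Your DNA result cannot establish efficiency, since glia and interneurons always contribute an unrecombined band.

Next, the germline deficit may depend on development or on cells your driver misses, including much of the amygdala in some lines. Third, SCON's donor can splice straight to the next exon, dropping the stops and the rest of the host exon. If that exon piece is a multiple of three, functional protein may remain. This skipping varies between alleles, so check yours. Your numbers should reveal a large deficit, unless strong training has pushed freezing to ceiling.

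Before Thursday, split the frozen hippocampi between a western and RT-PCR with primers in the flanking exons, alongside Cre-negative tissue. Add a wild type, since skipping can also lower intact message without Cre. Mostly normal message suggests limited recombination, while depleted message with persistent protein suggests slow turnover. For either, check Cre coverage with a reporter and test fresh animals at 12 to 16 weeks, or use AAV-Cre. A shorter product needs sequencing, as in-frame skipping could mean redesigning the allele. If protein is largely gone, try an earlier driver such as Emx1-Cre.

Ask your collaborator whether this allele, recombined through the germline, reproduces the null. For lab meeting, I'd say there is no detectable deficit at eight weeks, recombination occurs, and protein loss is still unconfirmed.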